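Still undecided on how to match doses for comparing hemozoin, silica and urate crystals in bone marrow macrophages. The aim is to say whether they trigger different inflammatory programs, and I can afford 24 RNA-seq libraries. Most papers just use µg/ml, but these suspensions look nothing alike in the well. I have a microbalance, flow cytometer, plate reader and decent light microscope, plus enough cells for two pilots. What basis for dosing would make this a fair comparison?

I'd match on the fraction of cells that take up crystals, at doses with similarly low toxicity, and sequence two doses of each. Equal mass gives very different particle numbers, surface areas and settling rates. No basis is perfect, so the second dose helps show whether a difference reflects crystal type or just stimulus strength.

Use one batch of each. If the hemozoin is synthetic, ask for electron micrographs showing parasite-sized crystals, about 0.5 to 1 µm. Rapid precipitation can give clumped nanocrystals that your microscope can't size and that may induce more chemokine mRNA per microgram.

In the first pilot, weigh out stocks and try twofold dilutions from about 12.5 to 400 µg/ml, keeping cell density and volume fixed and also recording µg/cm². At six hours, score uptake microscopically, using crossed polarizers for hemozoin and urate, and measure death with a viability dye. Side scatter is useful within one material but isn't comparable between them.

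Use the second pilot to confirm doses giving roughly 40% and 80% uptake, ideally with viability above 85%, and check endotoxin. If uptake can't be matched, use each crystal's highest tolerated dose and a quarter of it.

For sequencing, three crystals at two doses plus vehicle, across three mice, takes 21 libraries. Spend the remaining three on an LPS reference, and harvest at six hours. Leave cells unprimed, since priming can swamp crystal responses, and test IL-1β in separate primed wells. Claim distinct programs only where differences persist across both doses and aren't simply a scaled version of one response.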